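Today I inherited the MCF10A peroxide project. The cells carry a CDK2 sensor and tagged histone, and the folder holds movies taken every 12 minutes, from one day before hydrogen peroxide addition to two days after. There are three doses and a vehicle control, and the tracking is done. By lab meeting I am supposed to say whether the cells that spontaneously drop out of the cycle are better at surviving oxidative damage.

Most people would start by splitting cells at dosing and counting survivors. But peroxide may drive many cyclers into quiescence, and their survival would flatter the cycling group and obscure protection.

I need the full CDK2 traces, daughters included. I will draw three survival curves, for lineages quiescent beforehand, lineages that go quiet later, and lineages that never stop. Early deaths will bias that last curve, so I will also compare survival onward from a fixed time after most conversions. Then I will request p21 knockouts, which lack spontaneous quiescence, and see whether peroxide costs them more than wild type, relative to vehicle.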